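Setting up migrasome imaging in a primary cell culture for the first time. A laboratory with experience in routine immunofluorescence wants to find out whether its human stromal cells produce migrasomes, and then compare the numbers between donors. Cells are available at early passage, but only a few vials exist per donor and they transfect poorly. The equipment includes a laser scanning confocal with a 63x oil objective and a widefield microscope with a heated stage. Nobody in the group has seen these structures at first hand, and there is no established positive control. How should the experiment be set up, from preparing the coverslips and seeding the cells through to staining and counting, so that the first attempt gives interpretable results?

Start with a pilot on one donor, using fluorescent wheat germ agglutinin (WGA), which needs no transfection. Obtain L929 or NRK cells as a positive control and practise on them before thawing anything precious.

Coat glass-bottom dishes or #1.5 coverslips with 10 µg/mL fibronectin for an hour at 37 °C. For the stromal cells, also try poly-L-lysine at 5 µg/cm². Marrow stromal cells form migrasomes even when stationary, as their edges retract, and can yield more on it, though other stromal cells may differ. Let thawed cells recover for a few days, bank the surplus, and seed at 1,000 and 3,000 cells/cm² for 16 to 24 hours.

View one dish live on the heated widefield in HEPES-buffered medium, after ten minutes in 1 µg/mL WGA. This reveals what fixation loses. Fix the others in warm 4% paraformaldehyde for 15 minutes, then stain with 1 to 2 µg/mL WGA and DAPI. Avoid detergent, pipette down the wall and never drain the glass, because the fibres tear easily.

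At 63x, take short confocal stacks from the glass upwards, covering each cell's whole perimeter and letting cell bodies saturate. Count round, DAPI-negative vesicles of about 0.5 to 3 µm along fibres or at their tips or junctions. Support their identity with time-lapse or integrin α5 staining.

For donor comparisons, use the better coating throughout and match passage, density and serum lot. Score at least 50 isolated cells blind in each of three independent seedings, reporting the percentage positive and the number per cell, including zeros.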